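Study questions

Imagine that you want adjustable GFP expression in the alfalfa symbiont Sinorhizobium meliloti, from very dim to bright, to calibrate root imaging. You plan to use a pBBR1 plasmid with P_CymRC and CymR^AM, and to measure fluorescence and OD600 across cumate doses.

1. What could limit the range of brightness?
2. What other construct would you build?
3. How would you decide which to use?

1. The repressor's S110G and A171V substitutions raise background and narrow titration in E. coli and Burkholderia cenocepacia. Their effect in this genus needs checking.

2. Restore both Ser110 and Ala171, keeping P_CymRC and the codon-optimized gene. In those hosts, this reduces leak without abolishing it and widens the response.

3. Compare both constructs in triplicate with ethanol alone and a cumate series, dividing blank-corrected fluorescence by blank-corrected OD600. Blot samples near background. Use the revertant if it is tighter and bright enough, and otherwise choose by dose range.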